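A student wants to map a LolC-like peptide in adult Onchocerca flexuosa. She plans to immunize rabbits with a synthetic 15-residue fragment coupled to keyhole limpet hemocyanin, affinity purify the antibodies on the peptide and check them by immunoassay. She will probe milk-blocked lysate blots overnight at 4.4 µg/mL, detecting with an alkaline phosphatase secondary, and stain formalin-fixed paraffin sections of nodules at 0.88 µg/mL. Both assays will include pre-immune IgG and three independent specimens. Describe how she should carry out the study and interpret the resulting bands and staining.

Let's start with what could bind the worm besides the antibody we want. Hemocyanin is strongly immunogenic and shares glycans with some helminths, and pre-immune IgG would not reveal antibodies raised against it. However, we purify on the peptide, so carrier antibodies should wash through. Even 1% carryover, as a rough illustration, leaves only 44 ng/mL on blots and 9 ng/mL on sections. That is unlikely to dominate, provided our column contains no hemocyanin. One extra immunoassay coating will check it.

Could the peptide antibodies recognize a similar stretch in another protein? That is possible, so we search the available worm and deer sequences for close matches. Peptide competition shows that binding is peptide-directed, although it cannot identify the protein.

We can therefore proceed as planned. We confirm binding to carrier-free peptide, blot worms dissected clear of host tissue, and stain dewaxed sections after antigen retrieval, using pre-immune IgG at matching concentrations. A consistent band and tissue pattern, absent with control IgG and blocked by peptide, indicate the apparent size and location of LolC-like immunoreactivity. Because O. flexuosa lacks Wolbachia, we read this as a probable worm product, which need not match bacterial LolC in size. Mass spectrometry would confirm its identity.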